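A fluorescent reporter ranks gene-silencing RNA hairpins: attach their target to a fluorescent gene and see which dims it most. Long targets can make good hairpins look poor, possibly because distant cuts leave translation running, so finalists need confirming against the natural transcript. Any score can mislead like this when it responds to something besides the property sought.

**Exercise.**

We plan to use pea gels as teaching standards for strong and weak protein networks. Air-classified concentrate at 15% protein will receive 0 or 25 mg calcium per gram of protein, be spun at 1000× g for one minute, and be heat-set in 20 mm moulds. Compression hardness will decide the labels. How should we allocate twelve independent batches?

**Solution.** The labels rest on one score with more than one input, and replication cannot remove an input that consistently follows the treatment. Hardness corresponds to fluorescence here, and trapped air to target length. Calcium can weakly gel the suspension, holding bubbles through the spin. Heat merges them into voids, whereas pressure would shrink them. The calcium gels will probably be reproducibly softer, and could be labelled weak with their network undiminished.

A reporter can simply be shortened, but this bias has no validated cure, so each batch must supply a second opinion. Make six batches per recipe, each large enough for three tests. Compress one portion, photograph a cut face of another, and measure the storage modulus, G′, of the third at 1 rad/s within the linear range. Voids generally disturb G′ less than fracture. If hardness falls while G′ holds and voids grow, suspect defects. Use the label "weak network" only if both fall without visible voids.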